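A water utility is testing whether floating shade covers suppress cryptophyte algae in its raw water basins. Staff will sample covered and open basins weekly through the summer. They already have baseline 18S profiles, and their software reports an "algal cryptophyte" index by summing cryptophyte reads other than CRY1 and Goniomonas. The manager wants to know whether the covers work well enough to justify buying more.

Judge the covers by counts of cryptophytes that contain plastids.

**1. Why could the index give the wrong verdict?**

Heterotrophs beyond the two excluded groups apparently hide among reads assigned to photosynthetic genera. They need no light, so they could keep the index high under a cover that works. Shading may itself change their share, which rules out a single correction factor.

**2. How should staff obtain the counts?**

They should fix each sample with Lugol, formaldehyde and thiosulfate, collect it on a 0.8 µm filter within 24 hours, and freeze it. Next, they mark cryptophytes with the CryptoB probe by CARD-FISH, a fluorescent labeling method, and stain with DAPI. The fraction of all eukaryotes showing both probe signal and chloroplast autofluorescence, multiplied by eukaryotes per milliliter, is the value to compare between basins.

**3. What remains uncertain, and how can they check it?**

Support for the hidden heterotrophs is sparse and indirect. Staff should tally unpigmented cryptophytes all summer and subtract those detected with a CRY1 probe. They should also verify that known algae keep their fluorescence through processing.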